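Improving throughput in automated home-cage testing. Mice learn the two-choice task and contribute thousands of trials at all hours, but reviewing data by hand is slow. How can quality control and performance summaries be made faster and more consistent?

I would run one automatic script each night that produces a one-page report per cage and a short list of flagged mice. Review only those, plus a random 5% or so to catch what the rules miss.

Log one row per trial with animal ID, cage, timestamp, training stage, stimulus, choice, outcome, response time and software version. Since there are no sessions, summarise by 24-hour day starting at lights-off, and use rolling windows of about 100 trials for finer detail. Keep light and dark phases separate, and leave correction trials out of accuracy.

These are reasonable starting flags:

- For welfare, flag water intake below your protocol's minimum, weight loss approaching its limit, or no visits for about six hours of the dark phase. Send these alerts immediately, and keep the daily visual checks.
- For hardware, flag stuck sensors, failed RFID reads, gaps in the log and rewards without licks. Have each rig send a heartbeat so that a crash cannot pass for sleep.
- For performance, flag easy-trial accuracy below 75%, more than 70% of choices to one side, or a trial count below half that mouse's seven-day median.

Require performance flags to persist for two windows, or you will drown in false alarms. In group housing, a simultaneous drop across cagemates usually points to the rig, while a drop in one points to the mouse or its tag.

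Give every mouse the same plots: trials by hour, rolling accuracy and bias, response times and a psychometric curve. Tune the thresholds against a couple of weeks you have already reviewed by hand, then freeze them under version control. Mark excluded trials with a reason and keep the raw data intact.

Once the flags are trustworthy, automate stage advancement too, for example at 80% correct over 200 trials on two consecutive days. That often saves as much time as the reports.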